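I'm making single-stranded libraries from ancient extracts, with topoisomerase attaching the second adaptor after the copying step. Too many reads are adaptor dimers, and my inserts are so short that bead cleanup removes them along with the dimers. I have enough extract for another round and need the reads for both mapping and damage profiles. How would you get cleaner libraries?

Most people would put uracil in the first adaptor and digest dimers with UDG and APE 1. But your inserts contain uracil too, and despite prior copying, digestion can wipe out their 3′ C-to-T signal while yield, mapping and 5′ damage look fine.

Instead, order that adaptor HPLC-purified and 5′-phosphorylated, with an abasic dSpacer near its 5′ end where the uracil would go. Skip both enzymes and use uracil-tolerant polymerases. Confirm that C-to-T rises at both ends, and run a blank and input dilutions, since dimers break through more readily at very low input.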